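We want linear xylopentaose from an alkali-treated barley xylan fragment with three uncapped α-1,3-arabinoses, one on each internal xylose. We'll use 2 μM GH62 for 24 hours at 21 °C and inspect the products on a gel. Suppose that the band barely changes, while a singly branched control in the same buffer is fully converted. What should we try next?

Unsuitable buffer would be the usual suspect, but the converted control would clear it.

Notice instead that you'd be extending success on a simple target to a more elaborate version, which the same reagent may not recognise. Some amyloid dyes similarly label one prion variant's plaques yet leave another's cores unlit, possibly owing to a different fold.

Your elaborate version has three consecutive branches. Its survival could make you discard good material as misidentified.

GH62 can fail on an ordinary arabinose when the xylose beside it carries arabinose or methylglucuronic acid, possibly for lack of room, and ample time and enzyme need not help. GH51 can cleave such sites, so give it a fresh aliquot. Other groups' results vary, so compare both enzymes on your control and a known adjacent pair. Run undigested material alongside, and accept the product when it migrates with linear xylopentaose.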